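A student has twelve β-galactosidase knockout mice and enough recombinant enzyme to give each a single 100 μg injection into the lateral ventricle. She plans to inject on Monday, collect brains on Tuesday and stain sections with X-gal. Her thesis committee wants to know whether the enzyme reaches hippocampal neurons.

What could Tuesday's sections get wrong?

They could suggest failed delivery, because first-day staining lies mainly around vessels even when neurons will later turn positive.

Why doesn't rapid cerebrospinal fluid turnover justify her schedule?

Turnover describes fluid movement. Accumulating stainable activity inside neurons takes longer, around two days.

What should she do instead?

She should collect on Wednesday, a full 48 hours after injection, and keep some mice until Thursday or Friday, since evidence for the exact timing is thin. Staining confined to vessels calls for later collection before any dose change.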